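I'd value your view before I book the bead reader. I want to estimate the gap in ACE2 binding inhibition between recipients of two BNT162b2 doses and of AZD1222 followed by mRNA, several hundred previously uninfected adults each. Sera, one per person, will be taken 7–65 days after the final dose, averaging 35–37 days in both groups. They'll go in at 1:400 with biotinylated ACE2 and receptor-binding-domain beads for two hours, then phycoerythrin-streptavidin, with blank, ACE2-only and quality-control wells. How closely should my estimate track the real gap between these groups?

Antibody levels rise and then wane across your 7–65 day window, so sampling time is the first thing I'd consider. To create or hide a substantial gap, one group would need to be sampled systematically nearer its peak. Your means differ by two days at most, and with a half-life of roughly one to two months, that amounts to only a few percent in antibody level. Equal means can conceal different distributions, but they would have to differ markedly, for example with very early samples concentrated in one group. Otherwise, timing mainly adds scatter, which several hundred people per group will average down.

The other consideration is the ceiling on percentage inhibition. It would hide a gap if most sera in both groups approached 100%. At 1:400, I'd expect some strong responders to get there, but much of each group to remain in the responsive range. Your ACE2-only wells define the scale identically for both.

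I'd therefore book the reader and expect your estimate to track the real gap closely, roughly within three to five percentage points, mostly through sampling error. Mix both groups across plates, and report the result as the difference in inhibition at 1:400 about five weeks after vaccination.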